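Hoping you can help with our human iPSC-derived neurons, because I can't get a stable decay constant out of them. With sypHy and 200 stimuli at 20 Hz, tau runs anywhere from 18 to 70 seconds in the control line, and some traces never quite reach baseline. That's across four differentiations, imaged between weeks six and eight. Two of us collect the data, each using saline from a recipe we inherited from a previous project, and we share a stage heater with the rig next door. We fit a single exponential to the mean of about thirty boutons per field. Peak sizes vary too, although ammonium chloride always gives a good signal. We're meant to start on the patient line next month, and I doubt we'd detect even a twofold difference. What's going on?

My best bet is that recording conditions are varying, especially temperature, with uneven maturation on top. In order, I'd check these:

1. Endocytosis is very temperature-sensitive, and shared heaters get readjusted. Measure beside the cells with perfusion running, and hold one value, say 35°C, within a degree.
2. Your salines may differ. Compare what you each weigh out, including hydrates, then share one batch with 2 mM calcium, pH 7.4 at working temperature and osmolality matched to the medium.
3. Immature boutons can be overwhelmed by 200 stimuli. Try 100 at 10 Hz, with suprathreshold pulses and 10 µM CNQX plus 50 µM AP5 to stop recurrent firing, and use one narrow age window. Ammonium chloride confirms expression, but not reliable stimulation.
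4. Incomplete recovery destabilises fits. Record for three minutes, correct bleaching using unstimulated runs, and also report the fraction remaining at 60 seconds.

First, sort your existing taus by operator, date, differentiation and peak size. Then both image sister coverslips on one day at a verified temperature, swapping salines. Differences should follow the person or the bottle, while disappearing scatter suggests temperature or culture variation.

If differentiations still disagree, use astrocyte coculture and image at eight to ten weeks. Run patient and control cells side by side, using the remaining variance to calculate how many differentiations you need.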